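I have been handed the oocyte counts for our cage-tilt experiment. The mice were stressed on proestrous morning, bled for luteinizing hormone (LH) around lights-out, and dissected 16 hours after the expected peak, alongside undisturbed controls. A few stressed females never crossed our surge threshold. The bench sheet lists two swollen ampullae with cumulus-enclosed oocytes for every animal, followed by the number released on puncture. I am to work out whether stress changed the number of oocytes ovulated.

Can I trust counts taken only from the ampulla? They mislead when it is unswollen or empty and someone enters a zero. A stressed mouse may have ovulated early, with her oocytes already further down, and then the entire oviduct has to be opened before she can be scored.

That does not describe any animal here. Every ampulla was swollen and held oocytes still in cumulus, including those of the females with low LH. All these mice ovulated at approximately the normal time, and the ordinary puncture counts are the right measurement. I have no reason to request more dissection.

I will add the left and right counts for each mouse, compare stressed and control totals with the mouse as the unit, and report the difference with a confidence interval. Surge status gets its own column. The females below threshold stay in the analysis as having ovulated without a detected surge, which does occasionally happen, since blood samples cover only the moments when they were drawn.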